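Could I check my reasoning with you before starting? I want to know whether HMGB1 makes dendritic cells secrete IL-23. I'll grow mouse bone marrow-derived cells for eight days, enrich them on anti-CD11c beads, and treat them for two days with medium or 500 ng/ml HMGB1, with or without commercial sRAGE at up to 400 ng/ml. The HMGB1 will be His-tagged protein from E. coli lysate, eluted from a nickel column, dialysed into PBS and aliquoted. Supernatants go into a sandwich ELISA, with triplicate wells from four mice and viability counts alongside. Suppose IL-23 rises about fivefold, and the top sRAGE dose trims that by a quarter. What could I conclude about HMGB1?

Let's suppose we announce that HMGB1 induces IL-23 and turn out to be wrong, although viability was good and all four mice agreed. Working backwards, the ELISA could be accurate and the secretion real. What our controls never examine is what else came out of the HMGB1 tube.

We made the protein in E. coli, and neither a nickel column nor dialysis reliably removes endotoxin. LPS forms aggregates too large to dialyse away, and HMGB1 binds it. How much would matter? Dendritic cells respond to roughly 0.1–1 ng/ml LPS, which is only 0.02–0.2% of our HMGB1 dose by mass. A single-column preparation can easily carry that much, along with bacterial lipoproteins and DNA. Contamination is therefore likely and could explain the whole fivefold rise, while our medium control contains none of it.

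Does sRAGE rescue the argument? We have about 20 nM HMGB1 and at most roughly 10 nM sRAGE, so a quarter reduction could reflect incomplete neutralisation of a real effect. But it could also arise from sRAGE binding LPS or HMGB1–LPS complexes, or removing HMGB1's enhancement of an LPS response. It cannot distinguish these explanations, and three quarters of the response remains unassigned.

We could conclude only that this preparation induces IL-23, with bacterial contaminants the leading suspect. We could not conclude that HMGB1 itself does so, or that it acts through RAGE. Before starting, we should remove endotoxin and measure what remains, or use low-endotoxin HMGB1 from mammalian cells. We should also include a mock purification from empty-vector bacteria, LPS matched to the measured residue, and protease-digested HMGB1. Polymyxin B helps but misses lipoproteins, and TLR4-deficient cells won't settle it because HMGB1 can also use TLR4. Activity that survives clean-up and disappears on digestion would support a role for HMGB1.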